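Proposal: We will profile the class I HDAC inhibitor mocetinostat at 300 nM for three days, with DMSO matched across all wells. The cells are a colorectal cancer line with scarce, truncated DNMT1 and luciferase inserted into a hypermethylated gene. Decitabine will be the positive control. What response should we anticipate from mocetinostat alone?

Review: Solvent effects are the usual objection, but your matched DMSO answers it. My concern is the reliance on a mutant whose other activities are unmeasured. One piece of a protein can serve several purposes, and editing it puts them all at risk. In a bacterial kinase, swapping tail tyrosines for phenylalanine prevents their phosphorylation yet can mimic its effect, probably because a contact between subunits is lost too.

Your truncation was meant to weaken methylation maintenance, but it probably also impairs DNMT1 as a platform for HDAC1/2 and EZH2. A forecast borrowed from normal cells would therefore be about an order of magnitude too low, and the surprise could pass for demethylating activity.

Please state that this promoter can be methylated and still primed for expression. Predict a rise of around tenfold or more from mocetinostat alone, smaller than with decitabine and without loss of methylation. Add a dose series alongside parental cells, where the effect should be much weaker, and normalize within each line. Then bisulfite-sequence the promoter and use ChIP to look for H3K27ac gain, which should be greater in the hypomorph.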